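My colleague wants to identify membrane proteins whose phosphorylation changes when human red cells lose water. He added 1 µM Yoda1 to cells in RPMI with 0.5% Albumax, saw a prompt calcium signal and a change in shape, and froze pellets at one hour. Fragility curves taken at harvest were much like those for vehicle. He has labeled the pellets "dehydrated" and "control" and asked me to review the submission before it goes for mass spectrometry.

Red cells given 1 µM Yoda1 in RPMI/Albumax take roughly 6 hours to show dehydration, compared with 30 minutes or less in saline with 2 mM calcium. Matching fragility curves are thus expected for the first 3 hours or so, and the label "dehydrated" is unsupported. Calcium and shape respond within minutes, well ahead of measurable water loss. Phosphorylation differences in these pellets could reflect calcium signaling alone.

He should hold the submission and repeat the incubation with about four donors, harvesting paired drug and vehicle samples at 0.5, 3, 6 and 24 hours. A half-hour exposure in the calcium-containing saline will serve as his positive control.

At every harvest, he should measure the tonicity giving half-maximal lysis. Pellets earn the label when that value falls below vehicle and a parallel pellet contains less water, calculated as (wet mass − dry mass)/dry mass after allowing for trapped medium. The onset is only thinly documented, so his own measurements should decide which harvest goes forward. The existing pellets remain useful as an early signaling comparison.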